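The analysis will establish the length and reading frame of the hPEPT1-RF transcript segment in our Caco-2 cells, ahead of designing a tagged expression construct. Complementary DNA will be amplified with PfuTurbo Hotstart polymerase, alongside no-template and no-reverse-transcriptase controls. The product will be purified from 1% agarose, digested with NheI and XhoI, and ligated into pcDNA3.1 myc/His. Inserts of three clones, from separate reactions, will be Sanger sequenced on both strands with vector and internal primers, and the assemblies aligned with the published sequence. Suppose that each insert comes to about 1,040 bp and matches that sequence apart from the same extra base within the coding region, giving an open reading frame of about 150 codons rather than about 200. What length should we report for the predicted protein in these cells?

A single extra base shifts the reading frame, changing the downstream amino acids and, here, bringing a stop codon into frame about 50 codons earlier. Since the predicted length rests on that one base, we must consider whether amplification, cloning or sequencing could have introduced it.

PfuTurbo is a proofreading polymerase, and its insertion errors are rare. An occasional clone of about 1,040 bp might carry a mutation, but three clones from separate reactions would have to acquire the same insertion at the same position. Repeated slippage would need something like a long single-base run, and even then would tend to give a mixture of lengths, whereas these inserts all agree. A change arising during growth in bacteria would likewise have to recur independently three times. Digestion and ligation affect the ends of the insert and would not explain an internal base. A base-calling error is excluded for practical purposes by agreement between both strands in every clone. Blank no-template and no-reverse-transcriptase controls will confirm that the product came from cellular RNA.

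The extra base will therefore be accepted as part of the transcript in our Caco-2 cells. We will record its position, the altered C-terminal sequence and the new stop codon. The difference from the published sequence could be a true variant or an error in that entry, and our construct design is the same in either case. The myc/His tag must be joined in frame directly after the last sense codon of the shorter reading frame, with its stop codon removed, because a tag placed at the published end would not be translated.

We should report a predicted protein of about 150 amino acids, roughly 16–17 kDa without the tag, taking the exact residue count from the consensus sequence.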